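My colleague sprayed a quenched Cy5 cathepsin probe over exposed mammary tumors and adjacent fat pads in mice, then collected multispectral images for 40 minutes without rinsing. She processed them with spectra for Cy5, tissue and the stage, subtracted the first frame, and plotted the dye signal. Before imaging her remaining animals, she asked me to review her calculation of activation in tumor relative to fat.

Her library needs intact probe, which still glows and can have a shifted spectrum. Omitting it inflates apparent activation in fat, and first-frame subtraction cannot follow pooling or drainage. She should record intact probe on skin immediately after spraying and activated probe on tumor at its peak, subtracting the matching autofluorescence from each. She should then unmix with both, plus tissue and stage, using nonnegative weights, and plot only the activated component. The shift is not established for every probe, so she should confirm that her peak-normalized references differ more than replicates do.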